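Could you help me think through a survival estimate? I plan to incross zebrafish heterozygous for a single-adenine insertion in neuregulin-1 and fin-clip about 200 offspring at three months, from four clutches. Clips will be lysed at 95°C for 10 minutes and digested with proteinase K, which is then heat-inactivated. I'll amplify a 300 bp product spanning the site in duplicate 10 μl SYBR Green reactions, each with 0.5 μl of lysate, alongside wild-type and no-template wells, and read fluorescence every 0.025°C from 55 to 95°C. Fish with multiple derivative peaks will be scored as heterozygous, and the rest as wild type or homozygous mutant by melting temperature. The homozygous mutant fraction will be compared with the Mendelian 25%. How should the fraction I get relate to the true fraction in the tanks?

The detail that matters is separating the two homozygous classes by melting temperature. One extra A:T pair in 300 bp should shift it by roughly 0.1°C or less. Differences between wells, and in salt and product yield from crude lysates, can easily shift it by a few tenths of a degree. Reading every 0.025°C samples the curve finely but does not remove that variation, and duplicates share the same lysate.

Heterozygotes are easier because they form bulged heteroduplexes that melt early, although SYBR Green and a product this long may hide some. Wild types and homozygous mutants both form perfect duplexes, so they will fall into one overlapping cluster.

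Your fraction therefore will not reliably track the fraction in the tanks. If you call only clear outliers mutant, you will find very few and could infer lethality in a fully viable line. If you split the cluster down the middle, you could report many mutants even if all had died. Scoring 200 fish fixes neither error.

Redesign the product to about 60–100 bp, use a saturating dye such as EvaGreen, and identify heterozygotes first. Then mix each remaining sample roughly 1:1 with wild-type product, denature, reanneal and melt again. Mutants will now form heteroduplexes, while wild types will not. Validate the calls against sequenced fish of all three genotypes, or simply sequence the clips, before comparing with 25%.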